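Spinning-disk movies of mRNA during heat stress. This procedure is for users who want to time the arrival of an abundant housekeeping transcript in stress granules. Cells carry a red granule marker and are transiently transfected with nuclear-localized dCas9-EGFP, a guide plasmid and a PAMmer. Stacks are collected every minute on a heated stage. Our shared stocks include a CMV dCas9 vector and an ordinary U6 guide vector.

Fluorescence in these movies reports mRNA only when the dCas9 carries a guide. A lone U6 cassette may leave most CMV-driven protein empty, producing bright nucleoli and background that longer exposures cannot fix.

1. Place six complete cassettes on one plasmid to raise guide output. This matters most. Each needs a U6 promoter, the same spacer, a scaffold and a Pol III terminator.
2. Use Gibson assembly with unique linkers, grow in recombination-deficient bacteria and verify the cassette count, because repeats can be lost.
3. Replace CMV with Tet-On where practical, because surplus protein leaks into the cytoplasm. Titrate from about 1 µg/mL doxycycline.
4. Include the PAMmer and film about 24 hours later, since guide alone relocates the protein only partly.
5. Before heating, compare cytoplasmic-to-nuclear intensity with one, three and six cassettes against copy-matched non-targeting controls. Six is not a proven optimum, and some expression setups manage with one.
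6. Confirm granule labeling by smFISH, because protein accumulation alone does not demonstrate RNA binding.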